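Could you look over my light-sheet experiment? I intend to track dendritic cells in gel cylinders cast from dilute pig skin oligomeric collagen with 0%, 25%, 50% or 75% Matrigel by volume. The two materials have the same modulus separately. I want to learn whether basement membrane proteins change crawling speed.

Measure the storage modulus, G′, of each cylinder recipe and of pure Matrigel before you track anything. Even with equally stiff ingredients, this kind of collagen gives softer gels at 50% and 75% Matrigel, for reasons still unresolved, so speed could change through mechanics. Include the 25% recipe, where a small drop has not been ruled out. Choose your acceptable difference first. If the readings exceed it, adjust the recipes and measure again, or present stiffness as a confound in the speed comparison.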